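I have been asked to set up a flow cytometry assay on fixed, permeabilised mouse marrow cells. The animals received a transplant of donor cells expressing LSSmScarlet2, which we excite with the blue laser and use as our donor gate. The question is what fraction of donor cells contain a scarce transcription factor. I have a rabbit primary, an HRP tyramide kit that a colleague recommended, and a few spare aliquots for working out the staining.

Each event in this assay gets its two signals by different routes. The transcription factor signal is added during staining, while the donor signal comes from a protein that has to survive that staining. Marrow is rich in peroxidase, so a tyramide protocol would normally start with hydrogen peroxide. Yet even 0.3% for 15 minutes at room temperature can extinguish LSSmScarlet2. Donor cells would slide into the host gate, and any left behind would be the strongest expressers. My main decision is therefore to build the assay without that block.

1. I will first try a far-red conjugated secondary, with our usual washes, permeabilisation and serum block. If it resolves the positive population, I need no peroxide at all.
2. If I need amplification, I will pilot tyramide on unblocked cells. A tube given tyramide but no HRP conjugate will show how much endogenous activity interferes, which in marrow could be a lot.
3. I will test the development step too, since its buffer typically holds 0.0015–0.003% peroxide. Survival at that dose is not established, so I will keep the reaction brief.
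4. If the background makes a block unavoidable, I will gate donors with a validated antibody against the reporter, raised in something other than rabbit, after confirming that its epitope survives. Recording the reporter first and matching cells afterwards is not possible in a suspension.
5. Before using the real samples, I will split one aliquot into untreated, buffer-only and fully stained tubes and run them at identical settings. Retention is the treated donor intensity divided by the untreated intensity, each with its reporter-negative background subtracted. The donor percentage and the dim edge of the population must also hold up.

I do not know the exact loss to expect in fixed marrow, so those tubes will decide whether the protocol is usable.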